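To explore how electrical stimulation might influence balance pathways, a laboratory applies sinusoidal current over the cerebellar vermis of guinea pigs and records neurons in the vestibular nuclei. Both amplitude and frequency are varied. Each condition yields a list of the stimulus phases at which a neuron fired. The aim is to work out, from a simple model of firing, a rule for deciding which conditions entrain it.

Assume that folding creates two input populations driven in antiphase, with weights a and b and locking strength κ. Measuring phase θ from one preferred phase, write the firing rate as

r(θ) = a exp(κ cos θ) + b exp(−κ cos θ).

Averaging over spikes gives, in terms of modified Bessel functions,

PLV1 = |mean(exp(iθ))| = [|a − b|/(a + b)] I₁(κ)/I₀(κ),

PLV2 = |mean(exp(2iθ))| = I₂(κ)/I₀(κ).

The conventional score, PLV1, thus vanishes for balanced inputs at any strength. PLV2 ignores the balance and approaches one as locking tightens. For weak locking, however, the Bessel ratios are about κ/2 and κ²/8, so unequal inputs favor PLV1. The same wiring can therefore look unimodal under weak drive and bimodal under strong drive.

The rule follows: evaluate both scores in every condition and judge entrainment by their maximum. For N spikes, accept values above a conservative 4.2/√N, classing them as bimodal where PLV2 leads. Calibrate chance with false periods unrelated to the stimulus or its harmonics. The model is only an assumption for this pathway, so compare it with phase histograms from artifact-cleaned recordings.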